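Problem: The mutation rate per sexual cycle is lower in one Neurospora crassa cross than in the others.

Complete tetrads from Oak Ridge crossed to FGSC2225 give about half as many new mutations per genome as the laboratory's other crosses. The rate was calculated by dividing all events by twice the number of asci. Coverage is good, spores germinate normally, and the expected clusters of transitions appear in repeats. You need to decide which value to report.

Likely cause: The calculation blends two very different genomes. FGSC2225 (Mauriceville) is a natural rid mutant and is largely deficient in repeat-induced point mutation (RIP). RIP occurs before nuclear fusion, and a proficient partner does not appear to restore it in this strain. Expect single figures per cycle from Mauriceville and a hundred or more from a proficient genome. Oak Ridge alone can account for the reassuring clusters.

Remedy: Separating the parents is the essential correction.

1. Examine rid in both stocks. Confirm activity in a pilot cross for any parent of unknown competence.

2. Compare the sequences of both parents with all four products of each ascus. Score every 2:2 mutation once, and trace it to a parent through flanking polymorphisms. Keep rare 3:1 events in their own table.

3. Sort sites into duplicates (self-alignments of at least 100 bp at more than 65% identity), their 400 bp flanks, and the remainder. Divide each class's count by the fraction of simulated mutations recovered in it.

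4. Divide each parent's corrected total by the number of asci. Report the proficient value without halving it, and show the deficient value separately. Take a mean only when both parents are proficient.

5. Confirm the diagnosis in each genome. Active RIP places close to 90% of mutations in duplicates, and roughly 90% of those are C-to-T or G-to-A, mostly clustered on one strand. A few scattered changes point to deficiency.

6. Tally coding mutations directly, since scaling by the coding fraction inflates them about tenfold.

Prevention: Build duplications intended for RIP in a proven proficient strain. Move existing ones into such a background, select progeny with functional rid, and cross again.

Limits: The evidence for this deficiency is thin, and some activity may remain. Its effect on engineered duplications is inferred, and other rid alleles might be rescued by a partner, so check your own progeny. Proficient strains also differ widely, so base a typical rate on several crosses.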